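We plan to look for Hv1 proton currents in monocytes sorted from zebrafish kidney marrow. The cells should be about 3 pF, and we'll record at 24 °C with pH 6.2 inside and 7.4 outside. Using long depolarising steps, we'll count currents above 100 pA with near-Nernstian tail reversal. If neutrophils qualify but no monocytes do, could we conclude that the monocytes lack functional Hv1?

Best answer: Your negative would rest on tiny specimens failing a test that a different class passes. Tests suited to strong positives can systematically miss modest ones, so that control offers little protection. Fly geneticists meet this when PCR reveals large deletions but passes as normal a line lacking the protein, possibly through a small, distant lesion.

Neutrophils may be your large deletions. In monocytic suppressor cells from mouse tumors, real currents often don't reach 100 pA, leak displaces tail reversal toward zero, and repeated long steps appear poorly tolerated. That is only a suspicion for fish, but you could be calling a small current absent.

Before concluding anything, test monocytes without the amplitude or reversal requirement. Run two-second ramps from −60 to +150 mV, find a linear segment below threshold (−60 to −30 mV in mouse cells), and subtract its fit from each sweep. Read near +145 mV. Hv1 current should shrink reversibly as you acidify the bath toward pH 5.7. Apply 200 µM ClGBI last, having checked on your neutrophils that it blocks the fish channel.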